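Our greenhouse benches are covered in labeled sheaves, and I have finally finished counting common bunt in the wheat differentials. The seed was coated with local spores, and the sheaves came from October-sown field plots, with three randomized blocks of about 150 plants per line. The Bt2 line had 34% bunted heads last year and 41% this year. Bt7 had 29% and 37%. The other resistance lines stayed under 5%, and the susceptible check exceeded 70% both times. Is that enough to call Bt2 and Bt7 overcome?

Most people would start by comparing each line with the 10% cutoff, and here that is the right thing to do.

That comparison becomes misleading when inoculated seedlings spend many weeks in constant cold and then grow indoors. Such treatment can raise infection enough to condemn genes that work on farms, even when the checks look ordinary. Your plants were sown outside in October and grew there. They reached the greenhouse as harvested sheaves, when their disease status was already settled.

Calculate incidence as 100 × bunted heads / total heads, including any head with even one bunted spikelet. Your susceptible check was comfortably above 50%, so there was enough disease to trust the low scores. Bt2 and Bt7 were well over 10% in replicated plots in both years, so report them as overcome. Keep the other genes as effective, since none is close enough to the cutoff to need a retest.

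State where the spores came from, because these verdicts cover that inoculum only. Dwarf bunt and collections from other regions need their own tests.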